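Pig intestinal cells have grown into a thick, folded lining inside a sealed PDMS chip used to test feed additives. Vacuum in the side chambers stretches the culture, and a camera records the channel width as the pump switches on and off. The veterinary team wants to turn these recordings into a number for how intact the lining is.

Time the recoil after abruptly releasing the vacuum, then repeat with the cells removed. Chip and tissue deform together, so their stiffnesses k and dampings η add. Under steady load F, strain is ε = F/k, which soft tissue barely changes. After release, η·dε/dt + kε = 0, giving ε = A·exp(−t/τ), where

τ ≈ (η_chip + η_tissue)/(k_chip + k_tissue).

Tissue damping can thus lengthen the fitted retardation time τ, perhaps by half, while damage returns it toward baseline. This mechanism is inferred and laboratories report mixed results, so confirm that your gap exceeds the scatter between releases.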